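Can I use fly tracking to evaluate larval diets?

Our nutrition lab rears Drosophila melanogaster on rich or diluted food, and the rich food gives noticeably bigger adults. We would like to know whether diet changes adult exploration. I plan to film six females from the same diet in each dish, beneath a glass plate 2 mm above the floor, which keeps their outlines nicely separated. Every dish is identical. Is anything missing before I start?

Raise the plate to 3 mm for both diets. A 2 mm gap makes paths less straight, and bigger flies are probably affected more, which could pass for a nutritional effect. That is an inference from differences between the sexes, so pilot both diets at 3 mm and a greater height to see whether their responses differ. Do not assume that 2.5 mm solves it.

Extra overlaps may swap identities, but one average per dish recording usually tolerates that. Confirm this with a few manually corrected videos. Examine the border and interior separately, since whole-dish values can mask changes.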